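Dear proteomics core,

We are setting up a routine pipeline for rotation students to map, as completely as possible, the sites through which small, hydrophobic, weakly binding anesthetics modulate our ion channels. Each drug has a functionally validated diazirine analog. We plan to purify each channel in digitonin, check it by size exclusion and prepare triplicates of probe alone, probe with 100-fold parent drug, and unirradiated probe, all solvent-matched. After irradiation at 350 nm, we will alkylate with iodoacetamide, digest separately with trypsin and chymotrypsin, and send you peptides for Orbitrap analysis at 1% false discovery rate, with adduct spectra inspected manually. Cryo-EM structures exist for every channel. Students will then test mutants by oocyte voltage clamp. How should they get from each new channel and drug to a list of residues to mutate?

The tempting route is to mutate only residues whose labeling falls with excess parent drug, so I am asking what that would miss. False identifications worry me relatively little, given the dark controls, error threshold and manual inspection. Functional validation makes the analogs credible, and size exclusion guards against aggregates, although digitonin may favor a conformation lacking some pockets.

Competition is less dependable for these drugs. A weakly binding, hydrophobic parent may reach its solubility limit or partition into micelles before saturating a site, even at a nominal 100-fold excess. It can also shift channel state and increase labeling elsewhere. Protection supports a site, but its absence does not exclude one.

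The larger problem is that photolabeling gives an incomplete inventory. Diazirines favor certain side chains, react only where the photoreactive group points, and can form adducts that are lost during analysis. Labeled transmembrane peptides are especially difficult to recover and fragment. Two proteases help, but seeing an unmodified peptide does not prove that its modified form would be detected. Conversely, a labeled residue may merely border a pocket whose important contacts remain unlabeled. Mutating only adducted residues could thus give convincing results while missing whole sites.

The existing structures offer an independent route. Simple docking ranks such small, weak ligands poorly, but simulations flooding a membrane-embedded channel with parent drug can reveal repeatedly occupied cavities regardless of photochemistry. Those remain hypotheses for the oocytes to test.

I would keep the bench workflow and make two additions. First, run those simulations routinely for every channel and drug, then list residues lining both the labeled pockets and the predicted unlabeled ones, prioritizing agreement. Second, use competition to rank candidates without discarding any, and let altered drug modulation with otherwise preserved gating decide. I am fairly confident that relying on adducts alone risks an incomplete map, though even the combined list may miss sites in states the structures do not capture.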